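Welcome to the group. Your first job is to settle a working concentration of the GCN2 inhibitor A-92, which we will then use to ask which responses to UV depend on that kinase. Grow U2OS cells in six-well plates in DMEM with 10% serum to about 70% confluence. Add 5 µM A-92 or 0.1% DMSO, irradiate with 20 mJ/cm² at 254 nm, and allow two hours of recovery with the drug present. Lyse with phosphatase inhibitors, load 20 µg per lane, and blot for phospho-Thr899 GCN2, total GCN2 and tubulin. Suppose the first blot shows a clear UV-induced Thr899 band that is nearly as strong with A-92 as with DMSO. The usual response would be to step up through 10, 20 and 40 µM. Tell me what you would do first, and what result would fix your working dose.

The band could mean that 5 µM is too little, since an ATP-competitive inhibitor has to work against millimolar ATP in cells. Before accepting that, I would ask whether it could persist with the drug working. A cross-reacting protein is possible, but a UV-induced band aligned with total GCN2 makes that a weaker explanation, and your total GCN2 and tubulin blots would expose unequal loading. Washout is not the problem either, because the drug stays on throughout recovery.

What I cannot dismiss is the difference between Thr899 phosphorylation and kinase output. Thr899 is an autophosphorylation site, so the band tells us how much GCN2 has acquired and kept that phosphate. It does not tell us how fast GCN2 is phosphorylating its substrate. A little residual activity within a dimer might fill that site while phosphorylation of the much larger eIF2α pool falls sharply. Inhibitor binding to one subunit can also favor the active conformation of its partner. I don't know that either is happening here, but an underdosed kinase and a usefully inhibited one could give much the same band.

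Escalating until that band disappears could therefore select an unnecessarily high dose. At tens of micromolar, the risk of inhibiting other kinases or provoking a separate stress response grows, and we would then misassign those effects to GCN2. ATF4 would be a poor alternative guide because UV can suppress its expression. Phospho-Ser51 eIF2α is more direct, although PERK and other kinases use the same site, so stress caused by the drug could conceal successful inhibition.

I would first run the existing lysates for phospho-Ser51 and total eIF2α. If 5 µM removes the UV-induced rise, I would titrate downward, and only if the rise persists would I go upward. That titration should include unirradiated cells at each dose to expose drug-induced stress, and GCN2-depleted cells to show how much of the rise is removable. The working dose is the lowest that reproducibly reduces UV-induced eIF2α phosphorylation to about the depleted level without raising it on its own, whatever Thr899 does. I am confident in that criterion, but this blot cannot tell us whether 5 µM meets it.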